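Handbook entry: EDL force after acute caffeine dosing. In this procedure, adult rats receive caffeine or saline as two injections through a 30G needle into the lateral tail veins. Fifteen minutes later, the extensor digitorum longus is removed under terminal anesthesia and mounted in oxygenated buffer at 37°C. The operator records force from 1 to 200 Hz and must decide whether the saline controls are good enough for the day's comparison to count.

1. Hold saline controls to the normal untreated range. An allowance of roughly 30% applies when a needle has just passed twice along the isolated EDL itself. Tail vein dosing leaves its fibers unpunctured, so no allowance is due.

2. Judge force at 100–200 Hz, because twitches can look normal in a damaged muscle.

3. Investigate weak controls for dissection injury, poor oxygenation or incorrect length, since the dosing needle cannot explain them.

4. Compare caffeine directly with saline. With no needle track in the muscle, a puncture control adds nothing.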